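Electrical resistance across cultured gut cells is meant to report how tightly they are sealed together. Live yeast raise it for hours, even while the seals are opening, possibly because settled yeast obstruct current themselves. Comparison with yeast-free wells then suggests a tightening that never occurred.

Grafting in jellyfish embryos tests whether a silenced gene affects the orientation of nearby cells. A protruding graft, however, can reorient them whatever its genes, probably by strain or changed adhesion. In each case, putting material somewhere has consequences apart from the property under study.

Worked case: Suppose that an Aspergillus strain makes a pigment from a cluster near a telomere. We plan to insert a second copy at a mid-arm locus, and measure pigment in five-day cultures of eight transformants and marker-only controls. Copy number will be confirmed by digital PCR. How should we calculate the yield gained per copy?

Since number and placement change together, any slope fitted to these strains assigns both effects to number. Like the settled yeast or the protruding graft, the new cluster may matter because of where it sits. If that site favours production, the gain per copy will be inflated. Unlike resistance, though, the pigment reading means what it says, so changing the assay won't help.

In Streptomyces, one relocated cluster can match two copies, although results differ among laboratories and sometimes there is no gain. In this fungus, it remains a possibility to check. Delete the native cluster, confirm that pigment disappears, and insert one verified copy at the mid-arm locus. Grow several independent clones of every type together. Subtract the control yield from the relocated-copy yield to estimate relocation's effect, then the relocated-copy yield from the two-copy yield to estimate what having both copies adds.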